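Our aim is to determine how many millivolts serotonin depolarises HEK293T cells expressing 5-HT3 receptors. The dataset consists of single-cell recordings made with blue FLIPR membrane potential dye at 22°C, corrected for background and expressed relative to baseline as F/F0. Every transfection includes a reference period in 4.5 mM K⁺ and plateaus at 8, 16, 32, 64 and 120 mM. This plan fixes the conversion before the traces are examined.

Because assumed Goldman-Hodgkin-Katz permeabilities can understate responses, each transfection will receive a Nernst calibration. We will fit ln(F/F0) = a − z × ln(K/4.5) above 10 mM, then apply ΔV = (25.4 mV/|z|) × ln(F/F0).

On slender evidence, this can match voltage clamp within about 10%, provided K⁺ dominates the potential. Even HEK cells may fail that condition, so the apparent charge, z, will be checked against −0.7. Magnitudes reaching 1 will flag underestimation. Magnitudes well under 0.6 will require patch-clamp confirmation before use, since estimates could be doubled or worse.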